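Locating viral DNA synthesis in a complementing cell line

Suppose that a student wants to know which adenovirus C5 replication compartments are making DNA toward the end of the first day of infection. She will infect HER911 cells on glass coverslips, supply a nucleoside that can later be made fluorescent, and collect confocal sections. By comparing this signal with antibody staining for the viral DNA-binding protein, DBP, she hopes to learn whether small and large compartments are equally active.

Choose 5-vinyl-2′-deoxyuridine (VdU) as the label, and pair it with acridine orange–6-methyl-tetrazine (AO-6MT) for detection. The obvious alternative is 5-ethynyl-2′-deoxycytidine (EdC) with copper click staining, which works in A549 cells. In the E1-complementing lines HER911 and HEK293, however, EdC produces no useful viral signal despite ongoing replication, so active compartments would appear idle. The kinases of these cells may activate VdU but not EdC, or the cells may have too little cytidine deaminase to make EdC usable, though neither idea has been tested. VdU works whatever the reason.

At 16 hours after infection, add VdU to the medium at 50 µM. Leave a parallel infected coverslip without it, and treat that coverslip identically from then on. At 20 hours, fix and permeabilize the cells, then immunostain DBP to outline the compartments. Fixation must come before the dye, because lengthy AO-6MT treatment stalls replication in living cells that contain VdU.

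Prepare a fresh 50 µM solution of AO-6MT in PBS, and incubate the coverslips in it for 4 hours at 37°C. This takes twice as long as a copper click stain. The choice of dye is as important as the choice of nucleoside. AO-6MT intercalates into DNA and detects the incorporated VdU, whereas the conventional tetrazines XFD488-6MT and 5-TAMRA-6MT fail in the same role. When assigning channels, remember that acridine orange overlaps with GFP, and keep the DBP fluorophore spectrally separate.

Acquire the labeled and unlabeled coverslips with the same microscope settings. The coverslip without VdU shows how much fluorescence the staining contributes by itself, and signal above that level within a DBP compartment marks DNA made during the pulse. To answer the student's question, outline each compartment in the DBP channel, subtract the control background from its mean AO-6MT intensity, and plot the result against compartment area.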